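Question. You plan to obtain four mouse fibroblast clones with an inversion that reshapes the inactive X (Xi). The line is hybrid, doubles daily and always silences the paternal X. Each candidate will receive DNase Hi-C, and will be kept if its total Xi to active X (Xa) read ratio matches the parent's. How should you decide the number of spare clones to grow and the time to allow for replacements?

Model answer. The number of spares depends on the rejection rate, and this screen judges amount with a signal that may also respond to form. Wherever that happens, samples selected for a different form can fail systematically, however many are tested. A wheat leaf illustrates the problem: its underside can give a wetter infrared reading than its top, probably because of tissue structure, although it has only one water content.

Here the inversion changes form. Pairs within chromosomes overcount the Xi, probably because folding affects their recovery, and refolded clones can be overcounted more than their parent. A balanced clone may read about 1.2, as though a fifth of its cells had an extra Xi. Replacements could fail identically, wasting weeks.

I would therefore change the screen before budgeting spares, using only interchromosomal pairs and dropping the comparison with the parent. After deduplication, I would require mapping quality of at least 30 at both ends, exclude pairs linking the Xs, and assign ends individually. I would divide Xi/Xa by the paternal-to-maternal ratio of the balanced autosomes. The share of an initial batch falling outside the autosomal spread would then guide the spares and schedule.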